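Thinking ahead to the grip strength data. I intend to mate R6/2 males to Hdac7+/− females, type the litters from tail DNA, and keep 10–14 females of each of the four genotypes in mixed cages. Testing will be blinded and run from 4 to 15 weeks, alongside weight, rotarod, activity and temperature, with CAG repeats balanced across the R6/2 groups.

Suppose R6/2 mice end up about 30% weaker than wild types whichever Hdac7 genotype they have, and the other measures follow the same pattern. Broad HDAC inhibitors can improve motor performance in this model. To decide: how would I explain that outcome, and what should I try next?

These are heterozygotes, so the remaining allele could in principle compensate, as it does for Hdac1. That would require nearly doubling its output, however. Most genes don't, and Hdac1's feedback is no reason to expect it of this class IIa enzyme. I expect roughly half-normal expression, which I can document in brains collected at the end.

With repeats balanced, testing blinded and all measures agreeing, I'd conclude that losing one Hdac7 copy doesn't appreciably improve R6/2 disease. Broad inhibitors probably act through other HDACs, or several together, although deeper HDAC7 loss remains untested. Next I'll run equivalent crosses for other candidates, starting with Hdac4 and then Hdac2 or Hdac3.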